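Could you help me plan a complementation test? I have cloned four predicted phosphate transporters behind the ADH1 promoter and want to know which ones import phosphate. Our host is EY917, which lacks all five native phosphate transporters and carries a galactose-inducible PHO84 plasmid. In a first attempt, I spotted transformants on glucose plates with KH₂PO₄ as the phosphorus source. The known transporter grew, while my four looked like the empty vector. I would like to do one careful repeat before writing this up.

Don't call them inactive yet. Your plates require each candidate to supply all the cell's phosphorus, so a weak transporter can look like an empty vector. Glycerol-3-phosphate (G3P), an organic source, sustains basal growth and can let a small uptake of inorganic phosphate (Pi) show. Repeat the test with and without it.

1. Make phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Leave out galactose, which would induce PHO84.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing potassium with KCl. Pour each level with and without 1 mM G3P, added filter-sterilized after cooling to limit hydrolysis.
3. Pregrow cells in selective medium with 1 mm G3P to an OD₆₀₀ of 1. Wash them and withhold all phosphorus for four hours.
4. Adjust to an OD₆₀₀ of 0.5 and spot 5 µL of tenfold dilutions. Every plate needs the mutant with empty vector, the mutant with your known transporter, and wild type with empty vector.
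5. Incubate at 28°C. Read G3P plates at about three days and Pi-only plates for up to six.
6. Score against the empty-vector mutant on the same plate, since G3P feeds it too. Use the Pi levels that best separate your controls.

Rescue on Pi alone is the strongest result. An advantage seen only with G3P suggests weak activity if it depends on Pi. An equal advantage on G3P alone does not establish transport.

Confirm in liquid with 1 mM G3P and 1 mM Pi, using at least three biological replicates. Follow growth for about 28 hours, and measure total phosphorus per dry mass in washed cells harvested at an OD₆₀₀ of 1. Both should exceed the empty vector. Proof requires radiolabeled Pi uptake.

The supplement's benefit rests on few proteins and its dose is not optimized, so try neighboring doses if your controls separate poorly.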